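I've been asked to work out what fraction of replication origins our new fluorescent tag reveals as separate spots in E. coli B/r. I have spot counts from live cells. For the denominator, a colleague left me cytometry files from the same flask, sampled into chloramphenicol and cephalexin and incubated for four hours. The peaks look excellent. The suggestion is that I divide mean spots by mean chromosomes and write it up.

Final chromosomes match the origins present at sampling only if initiation and division stop promptly and every fork finishes. My weak point is initiation. Chloramphenicol stops protein synthesis quickly, but origins keep firing for longer than under rifampicin. Late rounds also finish, so excellent peaks prove nothing about timing.

If my denominator is about a quarter too large, a perfect tag would seem to miss a fifth of the origins. Assuming division was blocked and replication completed, these files give me a ceiling on origins and thus a floor on detection.

I'll image a new exponential culture and simultaneously put a sample into 300 µg/ml rifampicin with 36 µg/ml cephalexin. After about four hours, once the peaks stop changing, my denominator will be Σ n·f(n), with f(n) the share of cells holding n chromosomes. That is a better reference, though arrest may still not be instantaneous.

Reports from different labs disagree, so I shouldn't assume the size of the effect in our strain. A second sample will get 200 µg/ml chloramphenicol with cephalexin, and the ratio of means will tell me.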